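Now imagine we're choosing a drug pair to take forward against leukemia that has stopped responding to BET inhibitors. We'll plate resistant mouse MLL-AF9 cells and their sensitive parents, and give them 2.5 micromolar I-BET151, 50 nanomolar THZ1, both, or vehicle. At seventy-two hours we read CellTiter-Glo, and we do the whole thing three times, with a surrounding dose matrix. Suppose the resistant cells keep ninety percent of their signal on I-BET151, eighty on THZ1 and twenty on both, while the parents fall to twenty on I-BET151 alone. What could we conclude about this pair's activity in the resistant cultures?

Start with what the two drugs would do if they acted independently. Keeping 90% on one and 80% on the other predicts about 72% on both, and you see 20%. The parents' response also shows that your I-BET151 is active and that the resistant line really is resistant at this dose.

If this pair later disappointed despite those controls, I would look first at the step from ATP signal to cell number. Two transcriptional inhibitors could shrink cells or lower their ATP without killing them. To explain away the interaction, though, ATP per cell would have to fall an extra three- to fourfold specifically in the combination, with cell numbers unaffected by it. Some reduction is plausible, but cells that depleted are unlikely to keep dividing normally for three days. The real ambiguity is between arrest and death, since a loss of two or three doublings could give this signal.

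I would also consider whether two marginal doses simply add up on a steep response curve, which can beat the independence prediction. The gap here is large, and your surrounding matrix tests that directly.

You could conclude that the pair strongly suppresses the resistant cultures at doses where either drug alone does little, with synergy by the Bliss criterion of about 52 percentage points. It brings them to the level that I-BET151 alone achieves in the parents. With consistent neighbouring doses, that justifies taking it forward. Cell counts and annexin V would then tell you whether it kills, and normal progenitors whether it is selective.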